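Saturation-transfer NMR is meant to map which parts of a sugar chain touch a protein. A contact registers only if its spectral line stays sharp enough to measure. Important contacts can broaden out of sight, probably through exchange between bound and free states, and be mapped as uninvolved.

Immunologists meet a similar problem when screening T cell receptors against normal cells. The cytokine TNFα can stay near background although a degranulation marker shows recognition, probably because cytokine production needs stronger stimulation. Each assay demands more than the interaction it is supposed to detect.

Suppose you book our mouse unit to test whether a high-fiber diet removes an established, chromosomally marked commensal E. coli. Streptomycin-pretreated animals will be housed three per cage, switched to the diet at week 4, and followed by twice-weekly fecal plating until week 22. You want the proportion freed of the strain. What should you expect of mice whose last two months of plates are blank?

Your endpoint rests on a missing signal that has an additional prerequisite, and such endpoints put some real positives among the negatives. Just as a contact needs a sharp line and recognition needs to trigger cytokine, a resident strain needs to reach the pellet in countable numbers. You could credit the diet with removal when it has only reduced shedding.

Expect that some of those mice may be carriers. After 7 to 12 fecal-negative weeks, gut contents can still hold 1,000 to 10,000 CFU/g, against a fecal limit of 100. This is known from one strain background, remains unexplained, and needs checking under your diet. Please book necropsy for every animal, including apparent successes. We will plate a final pellet alongside separate, weighed contents from the proximal small intestine, ileum, cecum and colon. Report carriage from those segments, and describe wholly negative mice as having no detectable strain at the stated sites and limits.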